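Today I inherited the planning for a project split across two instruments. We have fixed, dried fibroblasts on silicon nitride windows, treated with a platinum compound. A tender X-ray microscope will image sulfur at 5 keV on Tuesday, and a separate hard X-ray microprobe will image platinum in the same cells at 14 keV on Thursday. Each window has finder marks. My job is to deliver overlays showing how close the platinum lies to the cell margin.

I need to swap those bookings. Dried cells can shrink at 5 keV even after fixation, and moving them to another instrument will not restore them. On Thursday I could be mapping contracted cells against Tuesday's larger outlines, which would put marginal platinum too far in. The finder marks would only tell me where the window was.

Every platinum map therefore has to be finished before any chosen cell sees the tender beam. I will photograph the cells beforehand and keep full spectra at 14 keV, so that zinc gives me an independent edge. If that edge is clear enough, I can cancel the sulfur session.

Otherwise, I will focus on expendable cells, keep the sulfur dwell as short as is usable, and take new photographs afterwards. Once the maps are registered, a gap of more than about one beam width between the sulfur and zinc edges will send me back to the earlier boundary.

The evidence is qualitative and inconsistent across labs, so I will also map one spare twice to see how ours behave.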